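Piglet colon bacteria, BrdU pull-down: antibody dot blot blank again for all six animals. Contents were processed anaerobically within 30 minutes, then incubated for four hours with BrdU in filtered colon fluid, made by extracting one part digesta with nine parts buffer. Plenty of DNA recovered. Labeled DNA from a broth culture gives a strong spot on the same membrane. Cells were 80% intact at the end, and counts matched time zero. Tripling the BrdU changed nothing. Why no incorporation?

Most likely the cells weren't replicating. A tenfold extract of colon digesta offers little fermentable substrate, and filtering removes the particles many of these bacteria feed on. Flat counts fit that, and intact cells can be idle. Mix your fluid 1:1 with reduced BHI broth containing hemin. That ratio comes from EdU labeling of mouse feces, so check it for piglets. For a leaner supplement, add about 0.2% mixed glucose, cellobiose and starch plus 0.1% peptone, keeping it reduced and near pH 6.5.

The second possibility is that thymidine from the digesta competes with BrdU, and tripling the dose may not overcome a large excess. Washed cells in a defined medium would avoid that. Third, incorporation may be too sparse for your blot, since many gut taxa take up BrdU poorly and a pure culture is a generous control.

To separate these, split one fresh sample into your current fluid, the 1:1 mixture, pure broth, supplemented fluid, and defined medium with the same nutrients. Take counts and DNA at zero, four and eight hours. Rescue by broth or supplements indicates starvation, while growth in the fed tubes with labeling only in those without colon fluid indicates competition. On the blot, dilute your positive DNA 10-, 100- and 1,000-fold into unlabeled piglet DNA and denature everything identically to find your detection limit.

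Feeding changes who grows, so use the lightest supplement and shortest pulse that work, and report the result as replication potential in that medium. If cells multiply but still won't label, switch to oxygen-18 water stable isotope probing, which needs no nucleoside uptake.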